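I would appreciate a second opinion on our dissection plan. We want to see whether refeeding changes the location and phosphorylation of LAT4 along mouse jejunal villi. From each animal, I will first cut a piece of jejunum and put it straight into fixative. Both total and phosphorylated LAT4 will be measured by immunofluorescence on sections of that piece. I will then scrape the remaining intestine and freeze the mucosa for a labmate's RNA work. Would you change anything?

I would keep your collection plan. Scraping is a concern when the scraped material is destined for a LAT4 Western blot, since the transporter can be too degraded to quantify. In that situation, the default is to wash the intestine and release villi with cold EDTA, using protease and phosphatase inhibitors.

Both of your LAT4 measurements come from a separate piece that is already in fixative before you pick up the slide. Nothing you do to the remainder can affect it. Sections also retain the tissue architecture that you need for locating the transporter along each villus.

Take the piece from the same position in every mouse, fix it promptly and keep fixation times consistent. Stain the fasted and refed groups together, image them with matching settings and use knockout sections to confirm that the antibodies are specific. Freeze the scrapings immediately so that your labmate has suitable material for real-time PCR.

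Go ahead with fixing the first piece and scraping the rest.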